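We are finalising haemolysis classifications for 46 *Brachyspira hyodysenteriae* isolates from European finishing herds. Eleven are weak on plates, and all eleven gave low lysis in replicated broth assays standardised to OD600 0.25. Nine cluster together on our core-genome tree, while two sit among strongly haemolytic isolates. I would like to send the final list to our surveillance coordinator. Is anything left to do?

The two isolates outside the cluster stand out. Known European weak isolates mostly belong to one subclade, and your broth evidence comes entirely from thin cultures. Certain strains appear weak both there and on plates, then equal the strong reference as the culture thickens. Your replicates cannot distinguish that behaviour from consistently weak haemolysis.

1. Retest those two first, alongside one cluster member, and then work through the other eight. List each as unresolved until it has a denser harvest.
2. Grow independent cultures and collect supernatants at OD600 0.25 and 0.55, staying within about 0.05. Include a strong reference and a known weak strain at each density. With a different medium or photometer, choose early and later points from pilot growth curves.
3. Incubate the supernatants with washed sheep erythrocytes, including sterile broth and detergent controls. Calculate percentage lysis from absorbance as 100 × (sample − broth)/(detergent − broth). Dilute and repeat if lysis saturates.
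4. Compare each isolate with the reference at 0.25, and separately at 0.55. Correct for multiple comparisons, and consider how large each gap is relative to the spread of the controls.
5. Assign "weak" only where a clear deficit persists at both densities. An isolate that reaches the reference is strong in capacity and should carry a flag for density dependence.

Let the assay decide the labels. If your two outliers stay low, they remain weak and may represent independent origins, which relabelling from the tree would conceal.

There is too little evidence to say how often isolates catch up, and the mechanism is unknown. Treat 0.55 as a working value and add a later sample if activity is still increasing. When you send the list, tell the coordinator that these categories do not establish whether an isolate causes disease.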